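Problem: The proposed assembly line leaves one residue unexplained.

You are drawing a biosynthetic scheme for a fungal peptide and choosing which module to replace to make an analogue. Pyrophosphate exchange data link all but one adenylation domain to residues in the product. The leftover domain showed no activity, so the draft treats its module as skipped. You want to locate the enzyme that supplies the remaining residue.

Action: Retest the supposedly skipped module first, because a false negative would misdirect both the search and the replacement. A domain can activate its substrate without supporting the back reaction on which exchange relies. The frequency of this behaviour is unknown, so check directly by capturing the forward product with hydroxylamine.

Run the full panel at 5 mM with 10 µM domain, 150 mM hydroxylamine, 10 mM ATP, 15 mM MgCl₂ and 75 mM Tris (pH 8, 30 °C, 16 hours). Quench 1:1 with 0.7 M HCl containing 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid. Clarify, then rank absorbances at 540 nm after deducting individual no-enzyme blanks. A hit must clearly beat the reaction without amino acid.

Verification: Look for an intact mass gain of the amino acid's mass minus 18.01 Da on the phosphopantetheinylated module. Multiple additions can mask this peak, so restrict substrate and ATP to approximately twice the protein concentration. Then redraw the scheme, remembering that one domain may contribute several residues. If trapping also fails, investigate folding, boundaries and untested substrates.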